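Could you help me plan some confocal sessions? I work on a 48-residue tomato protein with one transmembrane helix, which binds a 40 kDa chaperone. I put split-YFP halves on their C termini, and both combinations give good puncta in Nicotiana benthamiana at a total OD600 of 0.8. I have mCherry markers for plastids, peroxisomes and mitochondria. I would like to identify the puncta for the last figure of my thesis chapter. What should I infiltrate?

Most people would take the combination with the lighter cYFP half on the small protein and run only that against the markers. However, your protein is around 5 kDa, so even that 9 kDa half could hide its targeting signal. Your two combinations may be lighting up different organelles, and size cannot tell you which to trust.

First, infiltrate both combinations with each of your three markers. These six mixes are the heart of the figure. Include a noninteracting control and each fluorophore alone.

Second, bring your total OD600 down to 0.3, using 0.1 per strain, and view live tissue three days later. Then try densities on either side. At 0.8, some puncta could be aggregates or locations reached only through overexpression.

Third, do three experiments, keeping separate scores for each combination. Take about ten regions per mix for Pearson and thresholded Manders coefficients, and run Costes randomization. Film the puncta to see whether they stay with the marker. Draw line profiles too, as YFP extending outside a matrix marker hints at the outer membrane.

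Fourth, start cloning N-terminal versions now, especially of the small protein, and put them through the same series. Both your current combinations crowd the same end, so they could agree and still mislead you. Look for lysines and arginines beside the helix, which may guide targeting. Add ER and Golgi markers for any unexplained signal.

Fifth, express each protein by itself with full-length YFP. A site that appears only when both are present suggests recruitment, though rejoined YFP can also lock a complex in place.

Finally, show every configuration if they differ. Mutate the suspected signal with the tag on the far end, and see whether the same organelle drops out, which would support masking. Try to immunolocalize untagged protein before excluding any site. There is little evidence on how common these discrepancies are, so yours may all agree.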